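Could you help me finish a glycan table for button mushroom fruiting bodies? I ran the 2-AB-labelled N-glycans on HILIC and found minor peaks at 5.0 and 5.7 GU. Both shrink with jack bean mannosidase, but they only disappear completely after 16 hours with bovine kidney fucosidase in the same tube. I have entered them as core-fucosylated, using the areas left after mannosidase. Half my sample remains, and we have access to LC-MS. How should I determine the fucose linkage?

First establish whether there is any fucose, by digesting one aliquot with β-N-acetylglucosaminidase alone and sending an undigested aliquot for LC-MS. Shifts to about 4.3 and 5.2 GU would suggest that your peaks end in GlcNAc. The masses will show whether fucose is there too, since it adds 146.06 Da against 203.08 Da for GlcNAc. Linkage work can wait for that answer.

I suggest this because kidney fucosidase can contain glucosaminidase at up to roughly 0.2%. That seems sufficient to uncap minor glycans in 16 hours, after which mannosidase reduces them to a product near 2.6 GU. A defucosylated, fully trimmed glycan lands in the same place, so your combined digest cannot decide the matter.

This explanation has not been directly proven. Check your certificate, then treat a non-fucosylated, GlcNAc-capped standard using your usual amounts and timing. If it loses GlcNAc, change to recombinant enzyme or a shorter incubation that still cleaves a fucosylated standard.

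Meanwhile, relabel both entries "possibly GlcNAc-terminated; fucosylation not established." Use their undigested areas, because mannosidase has already removed part of each peak.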